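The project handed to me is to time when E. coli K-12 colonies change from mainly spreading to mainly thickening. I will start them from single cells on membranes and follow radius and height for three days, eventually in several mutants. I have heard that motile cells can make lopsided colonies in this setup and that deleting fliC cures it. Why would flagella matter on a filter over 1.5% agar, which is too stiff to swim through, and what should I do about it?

The effect itself is solid for at least one motile K-12 strain. Its colonies are visibly asymmetric by 24 hours, and without flagellin they are highly symmetric. So the asymmetry depends on flagella, hard agar notwithstanding.

How they cause it is less certain. Cells are reported to move on the filter early in incubation, and that is probably the reason, although the filaments might also act as adhesive or scaffolding. I don't have to settle this, since deleting fliC removes the filament whichever job it is doing.

For me, the danger is that a lopsided colony has no single radius. My transition time could shift with the direction in which I measure, hiding differences between mutants. I will therefore plan around ΔfliC and work as follows.

1. I will keep an M9 culture in exponential phase, below OD600 0.6.

2. I will filter a small, suitably diluted aliquot onto a 5 mm PVDF disc with 0.45 µm pores, then verify by microscopy that the cells are separated.

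3. I will incubate each disc at 37 °C in a 35 mm dish holding 8 mL of M9 with 5 g/L glucose and 1.5% agar. On this recipe, the known ΔfliC strain stays reproducible through 72 hours.

4. Because that benefit hasn't been shown for our line, I will examine about 20 of our motile colonies for roundness and size at 24 and 72 hours before rebuilding anything. If they are round and consistent, I can skip the deletion.

5. If they are irregular, I will grow a matched ΔfliC strain next to them and look for rounder, less variable colonies.

Losing motility and one matrix component is a fair price, as my question concerns growth timing. If ΔfliC wins that comparison, it will be my control and the parent of every mutant in the time course.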